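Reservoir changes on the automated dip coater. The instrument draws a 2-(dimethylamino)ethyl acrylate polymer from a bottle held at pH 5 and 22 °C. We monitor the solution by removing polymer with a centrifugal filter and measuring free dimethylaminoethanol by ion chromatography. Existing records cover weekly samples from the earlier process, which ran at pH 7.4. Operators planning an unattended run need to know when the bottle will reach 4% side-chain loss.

1. Collect new data at pH 5. Scaling the old records by hydroxide concentration promises 250-fold protection, whereas this polymer gains only around sevenfold at the outset and twentyfold afterwards.
2. Change the bottle every two days meanwhile. This rests on a provisional initial rate of 0.016 per day and assumes nearly intact starting polymer.
3. Sample at filling, several times that day, and daily for at least a week, because weekly points miss the brief fast phase. Filter promptly so that release stops, and record the reservoir pH, which the polymer itself can shift.
4. Divide free dimethylaminoethanol by the amount from a fully hydrolysed aliquot to obtain the fraction x.
5. Set B = 0.041 + ln(1 − x0), where x0 is the value at filling, so that existing loss is charged against the allowance.
6. Fit −ln(1 − x) against time with an early slope k1 and a late slope k2, meeting at t1. The change interval is B/k1 when B ≤ k1·t1, and t1 + (B − k1·t1)/k2 otherwise.
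7. Use upper confidence bounds for the slopes and test a separate batch at the full interval, so that one favourable run cannot set the schedule.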